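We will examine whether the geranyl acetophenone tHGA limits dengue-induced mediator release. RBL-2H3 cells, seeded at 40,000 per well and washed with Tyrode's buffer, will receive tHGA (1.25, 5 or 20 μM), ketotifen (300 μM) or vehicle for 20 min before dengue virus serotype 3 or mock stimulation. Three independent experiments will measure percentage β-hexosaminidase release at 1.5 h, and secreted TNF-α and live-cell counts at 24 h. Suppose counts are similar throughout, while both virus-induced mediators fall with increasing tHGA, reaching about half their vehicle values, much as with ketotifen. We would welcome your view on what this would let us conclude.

My first thought is whether fewer or damaged cells could explain the lower output. To halve TNF-α through cell loss, tHGA would have to remove something like half the cells, and the similar live counts at 24 hours rule that out. Early membrane damage would spill β-hexosaminidase and raise its percentage release, which is the opposite of what is seen. Counts cannot exclude every subtle metabolic effect, but toxicity is a poor explanation here.

I also wonder whether tHGA, being phenolic, could inhibit the enzyme or interfere with its readout. It would have to suppress the supernatant signal substantially more than the lysate signal, because equal effects cancel in the percentage. It would then need a second explanation for the matching fall in TNF-α, measured by a different method. At 20 μM or less, that coincidence seems unlikely.

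That leaves me asking where the compound acts. With tHGA added before the virus, it could dampen the cell's secretory signalling or reduce virus binding or entry. The effect at 1.5 hours comes too early to be explained by reduced replication, but either of those routes remains possible. The resemblance to ketotifen shows that the response can be inhibited to a similar degree, without establishing a shared mechanism. This limits the explanation while leaving the observation intact.

I would conclude that tHGA reduces dengue serotype 3-induced degranulation and TNF-α secretion in RBL-2H3 cells in a concentration-dependent way, by about half at 20 μM, without detectable cell loss. That is consistent with mast cell stabilisation and comparable to the effect of 300 μM ketotifen, although one ketotifen concentration cannot establish relative potency. To locate the action, I would next try a non-viral trigger such as IgE and antigen and measure virus binding. Relevance to human mast cells or dengue vascular leakage would need separate experiments.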